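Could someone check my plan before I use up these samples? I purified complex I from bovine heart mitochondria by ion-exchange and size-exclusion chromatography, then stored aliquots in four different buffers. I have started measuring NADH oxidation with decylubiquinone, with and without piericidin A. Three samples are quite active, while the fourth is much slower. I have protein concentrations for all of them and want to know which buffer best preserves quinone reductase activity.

Carry on with NADH. That donor becomes misleading when the source organism also makes an alternative NADH dehydrogenase, NDH2. In yeasts such as Yarrowia, NDH2 can follow complex I through purification and contribute a piericidin-insensitive rate, which calls for switching to deamino-NADH. Your enzyme comes from cattle, and mammals have no NDH2, so the switch would gain you nothing.

1. Dilute each sample to 0.5 µg/mL in 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS at 32 °C.
2. Add 200 µM decylubiquinone to replicate wells, with and without 1 µM piericidin A.
3. Start with 200 µM NADH and fit the linear fall in A340 minus A380.
4. Divide the absolute slope per minute by the product of 4.81 mM⁻¹ cm⁻¹, path length in cm and enzyme concentration in mg/mL to obtain µmol/min/mg.

Rank the buffers by their piericidin-sensitive rates. Check that the slow sample exceeds its inhibited baseline before quoting a percentage of activity retained.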